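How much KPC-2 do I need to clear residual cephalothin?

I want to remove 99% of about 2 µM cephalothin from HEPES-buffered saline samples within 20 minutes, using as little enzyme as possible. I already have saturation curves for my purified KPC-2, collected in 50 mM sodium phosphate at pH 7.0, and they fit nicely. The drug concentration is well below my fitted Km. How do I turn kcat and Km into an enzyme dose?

Best answer: Your dose depends on kcat/Km, and yours is probably severalfold too low for those samples. Phosphate competitively inhibits KPC-2 with a Ki near 7 mM, so Km,app = Km × (1 + [phosphate]/Ki). At 50 mM, that predicts roughly an eightfold inflation with little change in kcat. The curves stay hyperbolic, so a nice fit gives no warning. The exact factor depends on conditions, so remeasure instead of dividing by eight.

1. Make 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA. For 500 mL, use 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA. Adjust to pH 7.0 with NaOH at the assay temperature. Keep HEPES dilute, because high concentrations also raise Km.
2. Keep phosphate carried over from stocks below about 0.5 mM, which predicts under 10% bias.
3. Prepare test buffers at 10, 25, 50 and 100 mM HEPES, all at the same pH. Salt itself changes rates, so equalize ionic strength with NaCl. Use I = ½Σcz², summing concentration times squared charge over all ions, including counterions.
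4. Collect replicated saturation curves in each buffer.
5. Fit them globally to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is buffer concentration. Compare this with mixed inhibition using an extra-sum-of-squares F-test.
6. Inspect the individual fits. Rising Km with steady kcat indicates competition, and your working buffer should be well below its Ki.
7. Take kcat/Km from conditions matching your samples in buffer, salt, pH and temperature. If 2 µM is still well below the new Km, the fraction remaining is exp(−(kcat/Km)[E]t). For 99% removal, use [E] = 4.6/((kcat/Km) × 1200 s).

Confirm clearance on one real sample. Your original constants would probably have led you to add several times more enzyme than necessary.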